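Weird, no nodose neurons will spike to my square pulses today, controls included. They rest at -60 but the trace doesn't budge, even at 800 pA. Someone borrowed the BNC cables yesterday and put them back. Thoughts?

I'd bet the command cable is unplugged or on the wrong socket, so the current never reaches the cell. Even across 100 MΩ, 800 pA should move the voltage by tens of millivolts.

1. Trace the BNC from the digitizer analog output named in your protocol to the amplifier's command input for the channel you're using. Check that external command is enabled, if your amplifier has that switch.
2. Attach the model cell in current clamp and inject 100 pA. A 500 MΩ model should move about 50 mV.
3. If it stays flat, apply holding current from the amplifier's own controls. If the trace now moves, the fault is in the command path, so swap the cable and check the output assignment and scaling.
4. If the amplifier's meter moves but the trace doesn't, you're recording the wrong signal. Check whether the voltage and current outputs were swapped or connected to the wrong inputs.
5. If you're still stuck, loop the digitizer output straight into a spare input with a good cable. No pulse there points to the protocol or digitizer.

Also make sure you're not in I=0, which shows a normal resting potential but ignores commands. Once it works, label both ends of each cable and photograph the panels for next time.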